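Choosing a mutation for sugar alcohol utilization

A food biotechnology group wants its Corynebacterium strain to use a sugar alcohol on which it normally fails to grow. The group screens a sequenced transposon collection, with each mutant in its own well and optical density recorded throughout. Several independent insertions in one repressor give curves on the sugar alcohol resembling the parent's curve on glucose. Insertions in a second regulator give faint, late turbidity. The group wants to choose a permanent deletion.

Data of this kind arise when mapped mutants are inoculated separately and followed in a plate reader. Each curve reports one strain's own lag, growth rate, and final density.

A pooled screen instead reports changes in relative abundance. If the parent cannot use the substrate, a barely growing mutant can earn a spectacular score simply because its competitors are idle. That uncertainty is the reason to pair the winner with a plausible second repressor and build a double deletion early.

Separate wells remove the uncertainty. The leading mutants already grow about as well as the parent does on glucose, and agreement among independent insertions makes a chance secondary mutation unlikely. The ranking can be taken at face value.

The group should therefore make one in-frame deletion of the leading repressor and verify it by sequencing. It should then compare that strain with the parent in replicate flasks on both carbon sources and confirm that the sugar alcohol is consumed. The faint second hit does not warrant additional constructs at this stage.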